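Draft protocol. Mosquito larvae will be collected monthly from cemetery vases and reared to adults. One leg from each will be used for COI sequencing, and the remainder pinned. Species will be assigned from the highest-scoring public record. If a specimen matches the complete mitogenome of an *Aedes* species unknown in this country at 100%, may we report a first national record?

Comments. The claim would depend on one outside identification. Identical sequences can't vouch for the name attached to either, and an error stays hidden when the correct species is otherwise unsequenced. A native mosquito deposited under a foreign relative's name would thus look like a new arrival.

This is only a possibility here, but exact mitogenome matches do misname ticks: *Ixodes acuminatus* shares its 16S sequence with JN248424.2, listed as *I. ricinus*. Treat the hit as provisional, and add these steps.

1. List native and plausible introduced species, and sequence vouchers for any lacking COI.
2. Build a bootstrapped tree of the exact amplicon, with several independently identified records per species.
3. Set the matching record aside if it falls outside its named species.
4. Report only if the tree, the pinned adult and a second marker agree.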